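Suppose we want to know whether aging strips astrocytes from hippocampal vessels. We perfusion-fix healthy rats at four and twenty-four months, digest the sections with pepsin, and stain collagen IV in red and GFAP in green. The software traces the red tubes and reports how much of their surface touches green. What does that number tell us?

It describes only the vessels that turned red. Limited evidence indicates that the greenest segments in such tissue often lack collagen staining, even after pepsin, so we lose our best-covered vessels and the answer comes out low. Trace an independent vessel label instead, and divide its GFAP-contacted surface by its whole surface. But test that label first. Does it run unbroken through the green sleeves? Does GFAP look as it does after ordinary fixation? In mice, tomato lectin can leave vessels unmarked, and fluorescent gelatin can shrink the GFAP-positive area.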